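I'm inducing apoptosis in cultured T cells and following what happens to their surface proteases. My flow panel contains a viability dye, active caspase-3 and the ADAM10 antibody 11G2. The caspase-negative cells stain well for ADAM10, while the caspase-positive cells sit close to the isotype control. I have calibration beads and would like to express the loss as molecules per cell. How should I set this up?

Converting those signals to molecules could count hidden ADAM10 as lost ADAM10. Apoptotic T cells can become nearly 11G2-negative even while ADAM10-dependent shedding rises, probably because exposed phosphatidylserine pulls the epitope toward the membrane. Beads cannot correct for that, so you need a measurement that is independent of this epitope.

1. Sort intact annexin V-positive and annexin V-negative cells, and confirm caspase status in aliquots.
2. Label equal numbers on ice with membrane-impermeant biotin, then quench, lyse and capture with streptavidin.
3. Immunoblot for mature ADAM10 under denaturing conditions, including no-biotin and cytosolic-protein controls.
4. For both the blot and 11G2 staining of dye-excluding cells, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background).

An 11G2 ratio far below the blot ratio supports masking, while similar decreases support real surface loss. Either outcome is possible, because masking is inferred and unchanged abundance has not been demonstrated. Until you have the blot, report “11G2 epitope accessibility” and say that abundance is undetermined.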